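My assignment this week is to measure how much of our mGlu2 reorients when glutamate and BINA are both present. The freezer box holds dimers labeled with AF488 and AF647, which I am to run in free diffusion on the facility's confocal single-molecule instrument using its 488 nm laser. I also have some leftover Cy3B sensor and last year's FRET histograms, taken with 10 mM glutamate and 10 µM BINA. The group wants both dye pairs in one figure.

My instinct is to reuse last year's concentrations, since the binding has not changed. But the laser has, and BINA produces fluorescent background at 488 nm. With micromolar compound around picomolar protein, I could lose bursts in the noise, and no subtraction would bring them back. So I will use 1 µM BINA. Alongside saturating glutamate, that should still drive full reorientation while leaving the bursts clear.

1. I will make 75 pM receptor with 10 mM glutamate in pH 7.4 buffered saline containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Diluting the BINA stock tenfold in its own solvent lets me pipette last year's volume.

2. Before using any protein, I will run blanks with and without ligand at my acquisition power. An interphoton limit of 0.16 ms puts the search threshold near its reciprocal, about 6 kHz, and I need to be comfortably under that. BINA's background is known only qualitatively from one instrument, so I cannot predict its size here.

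3. Each ligand condition gets its own background rate in each channel. I will calculate corrected counts as raw counts − background rate × burst duration. Otherwise, extra donor counts would make FRET look too low and stoichiometry too high.

4. The leftover Cy3B sensor can show whether 1 µM saturates in my hands. I will compare its active fraction at 1 and 10 µM under green excitation, after making sure that it reports reorientation. Domain closure would be uninformative, because saturating glutamate closes most domains without help from BINA.

5. The figure will show state populations, since raw efficiencies depend on the dye pair. Its legend will specify 1 µM for AF488 and 10 µM for Cy3B.

I should treat the lower dose as a practical starting point. If we later switch detergent, agonist or receptor variant, I will repeat step 4.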